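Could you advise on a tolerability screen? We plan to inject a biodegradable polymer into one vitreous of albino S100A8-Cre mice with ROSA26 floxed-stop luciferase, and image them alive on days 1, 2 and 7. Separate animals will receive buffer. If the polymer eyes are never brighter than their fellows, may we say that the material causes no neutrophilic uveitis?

You would be drawing reassurance from a negative reading taken amid other possible light sources. Any detector can miss a real event when the surroundings produce the same signal, so a negative counts only if a known positive shows up under those conditions.

Your line is unreliable on just such a positive. In mycobacterial uveitis, with neutrophils near 80% of ocular leukocytes, it gives no consistent difference between eyes in life, although excised inflamed eyes glow. Its luminous skin may be hiding them, but the cause isn't established. I would suspect the same blindness with your polymer, and you could pass an irritant as harmless.

Use LysM-Cre, whose wider myeloid labelling does produce contrast in intact mice. The evidence is narrow and doesn't cover polymers, so include a mycobacterial uveitis group as a positive control. Background varies from day to day, so at each session divide the difference between eyes by the flux from fur on top of the head. The positive controls should clearly exceed baseline and buffer values on day 2. Only then interpret a quiet polymer eye, and confirm it by optical coherence tomography.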